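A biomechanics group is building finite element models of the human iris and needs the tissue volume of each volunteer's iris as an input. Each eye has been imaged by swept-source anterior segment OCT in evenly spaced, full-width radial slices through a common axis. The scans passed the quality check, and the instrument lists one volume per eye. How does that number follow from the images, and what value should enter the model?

Correct the iris outline on every slice, beginning at the root, and give the model the recomputed volume. The reason follows from the geometry.

N slices produce 2N half-slices, each representing a wedge of angle π/N. An outlined area A, whose centroid lies a distance r from the axis, sweeps out a volume A × r × π/N. Adding all the wedges gives

V ≈ (π/N) Σ(A × r).

Software, however, outlines only what it can distinguish. Pigment weakens the light reaching the root and posterior surface, while the pupil edge blends with the lens. If an area a at radius r is lost from every half-slice, the deficit is

ΔV ≈ 2πra.

Thus, losing 0.07 mm² at a radius of 6 mm costs about 2.6 µL, three times the cost at 2 mm. The root matters most, and because omissions share a sign, averaging cannot cancel them.

Extend each outline to the ciliary body junction, the pupil margin and the outer border of the pigment epithelium. Have another reader confirm it, as the root requires judgment, and sum again. Expect a gain of roughly 3 µL, though your software and volunteers may differ. Recheck any iris that shrinks.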